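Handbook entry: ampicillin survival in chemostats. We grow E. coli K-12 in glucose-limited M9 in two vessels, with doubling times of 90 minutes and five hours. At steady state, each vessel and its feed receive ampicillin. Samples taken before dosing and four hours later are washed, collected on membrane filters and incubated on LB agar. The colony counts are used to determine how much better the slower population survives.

Base this comparison on regrowth in liquid. Ampicillin can leave wall-damaged cells that recover in their own medium but die on rich agar. Fast cultures may be undercounted about fiftyfold while slow ones lose almost nothing, which inflates the apparent protection. Filters on LB still expose cells to a surface and rich nutrients.

1. Wash each sample and restore its volume in drug-free M9-glucose feed. This removes ampicillin without introducing rich medium.
2. Prepare at least three tenfold series in that medium, passing 50 µL into 450 µL and discarding 50 µL from the last well. Dilute until the final wells will stay sterile, because the estimate depends on where growth stops.
3. Incubate at the vessel temperature, limiting evaporation, until no more wells turn turbid. One cell needs its lag plus about 28 doublings, or six days if it doubles every five hours in the wells.
4. Find the most probable number (MPN), λ cells per mL, by solving Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. At dilution i, pᵢ of nᵢ wells grew, each holding vᵢ mL of original sample.
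5. Divide by the vessel's pretreatment MPN, so that both counts measure the same thing. Account for cells lost through the outflow as usual.
6. Run filters from the same suspensions and calculate MPN divided by colony count for each vessel. Expect about one before dosing. A rise afterward reveals missed survivors, and if the vessels differ in this ratio, calculate protection from MPN.
7. Repeat with independent runs, adding wells for modest effects. Three wells per dilution give 95% limits of about fivefold either way.

Evidence for the size of this loss is narrow, and its mechanism is unproven, so never apply a fixed correction. Keep using filters wherever step 6 shows agreement.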